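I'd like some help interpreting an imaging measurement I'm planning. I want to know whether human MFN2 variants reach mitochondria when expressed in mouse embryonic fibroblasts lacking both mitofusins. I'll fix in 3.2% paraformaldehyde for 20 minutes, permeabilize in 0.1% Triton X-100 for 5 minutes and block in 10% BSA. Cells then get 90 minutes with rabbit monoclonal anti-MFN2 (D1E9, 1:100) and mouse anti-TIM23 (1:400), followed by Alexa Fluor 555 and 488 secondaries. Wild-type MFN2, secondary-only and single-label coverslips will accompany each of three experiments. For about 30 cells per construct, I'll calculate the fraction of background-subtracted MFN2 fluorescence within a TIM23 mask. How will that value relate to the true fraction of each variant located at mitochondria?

Start with the protein in the living cell, where it may be on mitochondria, on other membranes or in the cytosol. Anything already degraded drops out, so you are measuring the distribution of what survives. At fixation and permeabilization, a soluble pool could wash away and flatter a mistargeted variant. However, twenty minutes in 3.2% paraformaldehyde should crosslink most of a protein this large before it meets the brief, mild Triton step. Making a largely cytosolic variant look mitochondrial would take near-complete extraction, which is unlikely.

Next, the antibody turns protein into signal. If it recognized another mitochondrial protein, every variant would look better targeted, and secondary-only coverslips wouldn't reveal that. But the obvious candidates, endogenous MFN1 and MFN2, are both absent, and an unrelated protein would have to rival your expressed MFN2 in brightness. That is improbable with this monoclonal, except for a barely expressed variant. Fully stained parental knockout cells would confirm it and give you a suitable background value.

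Finally, the light gets assigned to pixels. The outer and inner membranes are much closer together than your optical resolution, so TIM23 is a suitable mask. Blur still carries some mitochondrial signal outside it, while cytosol and ER overlapping the mitochondria get counted inside. A diffuse protein will therefore score roughly the fraction of the cell that the mask covers. This varies somewhat between fragmented and tubular networks, enough to affect small differences but not to disguise gross mistargeting.

Your value should track the true mitochondrial fraction well, with some compression at both ends: fully targeted protein will read below 100%, and untargeted protein above zero. Report it as the fraction of MFN2 fluorescence within the mask, alongside wild type and mask coverage. Variants matching wild type can reasonably be called mitochondrially localized, and a substantial drop indicates impaired targeting.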